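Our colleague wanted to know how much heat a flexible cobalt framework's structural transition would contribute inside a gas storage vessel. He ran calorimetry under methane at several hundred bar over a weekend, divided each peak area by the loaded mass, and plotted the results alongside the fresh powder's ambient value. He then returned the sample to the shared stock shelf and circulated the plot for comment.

The plot assumes that the powder survived unchanged. Pore-entering gas can lastingly move a transition by tens of kelvin within hours and leave much of the mass inactive, partly through dense-phase formation, far below published damage thresholds. That is known for ZIF-4 under nitrogen, so this pairing needs its own check. He should relabel the sample, rescan it widely at ambient pressure, and quantify dense and untransformed fractions by diffraction across the transition. If it has changed, he should replace the fresh reference and report heats per total mass and per remaining active mass.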